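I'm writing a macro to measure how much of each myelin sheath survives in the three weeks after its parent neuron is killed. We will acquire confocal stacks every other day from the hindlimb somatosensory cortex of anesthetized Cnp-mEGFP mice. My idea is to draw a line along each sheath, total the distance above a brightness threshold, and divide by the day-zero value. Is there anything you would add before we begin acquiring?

A quick threshold total could report myelin as destroyed while it is still there. These sheaths can turn into strings of bright patches, and any faint membrane between patches would fall below your cutoff. There are qualitative hints that confocal scans can fail to record it at all, which no macro could repair.

Settle acquisition first. In a practice mouse, revisit several patchy sheaths and healthy ones nearby using heavier averaging or more laser power. Look between the patches for signal above local background, and step through the slices to confirm a fine strand on the sheath's own path, excluding blur and crossing processes. If nothing turns up, examine the same sheaths by two-photon if you can, switching only if it adds appreciable length. Use whatever reveals strands from day zero.

Then make the macro flag gaps for review. For undecidable ones, it should output the total as a lower bound, plus the tip-to-tip span. Have it keep every confirmed strand in the length and remove only empty stretches longer than 1.5 µm.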